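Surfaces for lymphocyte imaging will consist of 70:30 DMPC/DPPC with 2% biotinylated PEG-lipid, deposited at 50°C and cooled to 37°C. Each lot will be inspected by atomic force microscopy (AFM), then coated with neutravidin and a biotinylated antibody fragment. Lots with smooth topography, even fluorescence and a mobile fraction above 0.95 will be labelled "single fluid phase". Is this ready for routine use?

Comments: The only test able to see fine structure comes before the last assembly steps, and everything afterwards is coarse. For a material working just beyond its melting range, this leaves a gap: a late addition can change its state after the one sensitive inspection is over.

Your bare lipids should be fully melted at about 31°C and will look smooth at 37°C. Binding neutravidin then produces domains smaller than 300 nm. Their identity as gel is inferred, and the mechanism is unknown. Fluorescence cannot resolve them, and the mobile fraction stays near one because the fluid between them is continuous. A lot could pass all three tests with the wrong label, and cell responses would be attributed to a uniform membrane.

Revise the protocol so that phase is judged after coupling:

1. Keep the bare scan, and add a second after an hour with protein at working loading, both at 37°C over about 3 µm. Give this pair priority.
2. Prepare coated 80%, 90% and 100% DMPC alongside, on the same support with equal anchor fraction and comparable loading.
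3. Extract diffusion as well as mobile fraction. For a brief, uniform circular bleach, D = 0.224w²/t, with radius w and half-time t.
4. If domains appear or D falls below the fluid plateau, move well inside that plateau, or relabel the lots "mobile ligands in connected fluid that may contain gel nanodomains".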